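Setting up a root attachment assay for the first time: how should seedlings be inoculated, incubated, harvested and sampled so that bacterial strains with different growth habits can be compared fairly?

I'd use a short hydroponic assay, which limits differences caused by growth rate.

1. Germinate surface-sterilized seeds and select equal-sized seedlings, eight per strain plus uninoculated controls.
2. Wash cultures from the same growth phase and dilute to 10^6 CFU/mL in sugar-free half-strength MS. Calibrate OD against CFU for each strain, and plate each inoculum.
3. Incubate seedlings individually for two hours at 50 rpm, keeping roots submerged to avoid surface films. Add a 48-hour set for colonization.
4. Dip twice, gently and identically, in sterile buffer, then excise and weigh whole roots. Photograph spares before and after rinsing, since clumping strains can shed biofilm and be undercounted.
5. Homogenize and plate dilutions, checking microscopically that clumps have dispersed. Plate the incubation liquid too.
6. Compare log CFU per gram, adjusted for measured inoculum, across three independent runs.

If rinsing strips much biofilm, treat counts as minimums and also compare spread from colonized to sterile seedlings over 48 hours in fresh medium. For filamentous or stubbornly clumping strains, use qPCR instead of plating.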